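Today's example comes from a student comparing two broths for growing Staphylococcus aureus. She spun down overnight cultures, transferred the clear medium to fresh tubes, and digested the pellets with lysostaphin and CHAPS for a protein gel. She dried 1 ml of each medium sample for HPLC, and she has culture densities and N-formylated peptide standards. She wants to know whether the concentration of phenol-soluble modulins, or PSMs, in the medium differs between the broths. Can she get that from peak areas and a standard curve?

She can. The time to worry about lysostaphin is when the digest is your PSM sample. Lysing cells before CHAPS extraction recovers less PSM than washing them intact, possibly because released proteins or lipids adsorb the peptides and carry them away during centrifugation. If she were asking about the cell surface, she would need unbroken cells.

But follow her tubes. The medium came off before the enzyme went in, so nothing released by that digestion ever touched her HPLC samples. She should proceed in the ordinary way.

First, she extracts each dried sample with 1 ml of 40% acetonitrile and centrifuges it. She dries 800 µl of the supernatant, dissolves that in 300 µl of water, clarifies it, and injects 100 µl. Uninoculated broths get the same treatment, so that she can recognize their background peaks.

Second, she runs a polymeric reversed-phase column at 1 ml/min with 0.1% trifluoroacetic acid, reading at 215 nm. She holds acetonitrile at 50% for about 32 minutes, then raises it to 90% over 18 minutes. Don't shorten that hold, because PSMα1 and δ-toxin may otherwise come out together.

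Third, she converts each peak area to mass with the matching N-formylated standard.

Fourth, she works out how much medium the injection represents. She started with 1 ml, carried forward four fifths, and injected a third of that, which makes about 0.267 ml. Dividing the mass by this volume gives the concentration.

Finally, she compares the broths across independent cultures, reporting the densities alongside because the cells may have grown further in one broth. She labels the result as PSM in the medium, which is exactly what she set out to measure.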